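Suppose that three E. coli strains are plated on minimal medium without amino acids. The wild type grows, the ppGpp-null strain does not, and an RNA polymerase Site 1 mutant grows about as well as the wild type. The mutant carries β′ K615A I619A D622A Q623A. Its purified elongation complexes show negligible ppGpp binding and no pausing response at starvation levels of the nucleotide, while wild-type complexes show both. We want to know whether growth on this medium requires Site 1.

Start with occupancy. At free ppGpp concentration L, the occupied fraction of a site is θ = L/(Kd + L). In a simple additive model, growth is G = G₀ + Aθ + B, where G₀ is growth without ppGpp, A is the site's maximal contribution, and B comes from other targets. Subtracting mutant from wild type gives ΔG = A × (θwt − θmut).

A small difference therefore means either that A is small or that the mutation barely changed occupancy. The second possibility matters for alleles that spare guanine recognition, such as β′ R362A R417A K615A with ωΔ2–5, which understates the site's role in DNA damage survival.

Here the guanine contacts are gone, and both binding and response have been checked. Thus θmut is near zero, ΔG is approximately Aθwt, and the ordinary comparison measures the site's contribution.

Divide each strain's colony count on minimal medium by its count on supplemented medium, and compare replicate cultures. Matching wild-type efficiency means that Site 1 is dispensable for this growth.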